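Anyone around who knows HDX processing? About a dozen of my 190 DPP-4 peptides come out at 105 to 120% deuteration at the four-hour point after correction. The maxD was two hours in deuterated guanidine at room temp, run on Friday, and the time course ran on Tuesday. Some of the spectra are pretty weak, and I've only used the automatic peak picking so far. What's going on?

My best bet is misassigned envelopes, given the weak spectra and unchecked peak picking, followed by a maxD that reads too low. Around 105% can be ordinary error on a short, fully exchanged peptide, but 120% needs explaining. Start by overlaying the raw undeuterated, four-hour and maxD spectra for those twelve, then work through these in order:

- Peak picking may have included noise or an overlapping peptide, or clipped the maxD envelope. Check retention time, mass error and agreement between charge states, then reset the limits by hand. If strong peptides covering the same residues behave normally, this is probably your answer.

- Friday's run may have lost more deuterium. The clue is that fast-exchanging peptides generally plateau near or above 100%, with your dozen at the top of that distribution. Rerun the maxD alongside a four-hour sample, using the same quench, solvents and final guanidine concentration.

- The maxD may have contained less deuterium. Adding aqueous protein at a different dilution or using incompletely deuterated guanidine also causes a general shift. Check the volumes: 80% D2O against 90% in the time course gives about 112% for a fully exchanged peptide.

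- Carryover may be dragging down the maxD centroids. Look for a low-mass shoulder and the same peptides in blanks, and add washes if you find them.

- The maxD may be incomplete, since DPP-4 is a stable, disulfide-bonded dimer. This is less likely to explain values above 100%, as the native protein would have to exchange more than the denatured one, but suspect aggregation if clean outliers cluster in one region.

If manual curation fixes them, you needn't rerun anything. Otherwise, make a fresh maxD in 6 M deuterated guanidine with 10 mM TCEP for a few hours at 37 °C, match the D2O fraction, and run triplicates beside fresh four-hour samples.

Don't cap the values at 100%. Drop peptides with unreliable spectra, and report uncorrected uptake where only the maxD is doubtful. Comparisons between states run together remain valid.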